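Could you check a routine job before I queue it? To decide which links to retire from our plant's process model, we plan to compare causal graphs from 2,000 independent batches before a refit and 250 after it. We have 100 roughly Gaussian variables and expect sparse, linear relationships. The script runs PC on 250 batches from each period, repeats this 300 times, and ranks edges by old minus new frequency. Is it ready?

Look at where the script leaves data out: in the very group that has to demonstrate the effects you want. Evening up two samples does stop the bigger one from showing faint common effects that the other misses. But the reduced sensitivity applies equally to effects that really are exclusive to it.

A link can be flagged for retirement only if it turns up reliably before the refit. With one eighth of those batches in each fit, a modest link may appear so seldom that its disappearance barely registers. You would keep obsolete links and think the refit had changed less than it had. Which error is greater can't be deduced, but for sparse linear Gaussian networks it is usually the lost power.

Change the script first. Draw 2,000 old batches and 250 new ones, both with replacement, and rank by old minus new frequency. Weak surviving links can still score highly, so choose the cutoff on simulated network pairs at those sizes. Save the equal draws for finding links that the refit created. For those, subsample 250 old batches without replacement and subtract their frequency from the new period's bootstrap frequency, which usually ranks at least as well as using full sizes.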